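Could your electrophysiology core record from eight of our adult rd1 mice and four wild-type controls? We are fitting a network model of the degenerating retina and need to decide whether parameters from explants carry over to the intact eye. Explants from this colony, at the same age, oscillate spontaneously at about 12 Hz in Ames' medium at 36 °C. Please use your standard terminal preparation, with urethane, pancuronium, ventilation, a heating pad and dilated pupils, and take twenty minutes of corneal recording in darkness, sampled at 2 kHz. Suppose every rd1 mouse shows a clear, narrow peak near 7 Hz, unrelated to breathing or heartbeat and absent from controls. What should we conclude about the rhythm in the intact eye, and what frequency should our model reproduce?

A corneal electrode picks up any voltage between itself and its reference, so the brain, muscles and equipment can all contribute. We first need to ask which could produce 7 Hz only in rd1 mice.

Eye movements would be a serious candidate in blind animals, but pancuronium should stop them, along with tremor. You have excluded breathing and heartbeat, and equipment noise should affect controls too. Hippocampal theta can spread to distant electrodes, but under urethane it is usually slower, comes and goes, and should appear in both groups. A brain rhythm peculiar to rd1 remains possible, although the retina is the simpler source, since it lies beside the electrode and already oscillates in isolation.

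Next, consider what sets the frequency. The rhythm is thought to arise among coupled amacrine and bipolar cells, and its speed depends on their membrane potentials and channel kinetics. Urethane acts on inhibitory and excitatory receptors, so it could shift that speed. The controls cannot reveal this, because they have no rhythm to slow.

Temperature matters too. The pad warms the body, while an exposed eye can run cooler. If rates double or triple over ten degrees, falling from 12 to 7 Hz would take about five to eight degrees of cooling. That seems large for the back of the eye, but milder cooling could combine with the anaesthetic. Ames' medium also differs from living tissue, so we cannot assume that 12 Hz is the natural value either.

I would conclude, with fair confidence, that the intact rd1 retina oscillates, and report 7 Hz as its frequency in this preparation. Keep the model at 12 Hz, labelled as an explant fit at 36 °C. Before retuning, make one check by recording explants with an anaesthetic concentration of urethane, at the temperature measured in these eyes. A fall to about 7 Hz would suggest that the preparation explains the gap. I expect some slowing, but am unsure how much, and the awake frequency remains unknown.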